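How can a permanent genetic change become rarer without being reversed? Cultured cells given a gene editor with polyethylenimine offer one answer. Those that are edited probably also take the heaviest dose of this toxic carrier, so they lag, and their share falls over successive passages.

Integrated copies of an HIV reporter also thin out among dividing T cells. Cells that express viral genes are probably overtaken, while those with silent copies persist. In both systems, a late census seems to reflect which cells multiplied most freely, as well as what happened at the start.

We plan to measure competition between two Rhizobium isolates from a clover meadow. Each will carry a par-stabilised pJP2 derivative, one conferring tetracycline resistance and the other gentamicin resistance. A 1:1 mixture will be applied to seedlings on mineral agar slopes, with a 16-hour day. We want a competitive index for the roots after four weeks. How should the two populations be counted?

The evidence of identity must pass through many generations in which it brings no benefit. Under those conditions, cells lacking it can come to make up much of a population. The plasmids stand where the edit and viral copies stood, with one difference: a bacterium can discard its plasmid and remain a member of the strain being counted. It would then grow on neither antibiotic. If one isolate kept its marker fully and the other in only half its cells, equal competitors would give an index of 0.5.

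RK2 par genes do not prevent this, and about a quarter of wild isolates tested are prone to it. Measure retention in each strain after about 20 unselected generations, and after four weeks alone on clover, by patching at least 100 colonies from nonselective plates. If either loses its plasmid, plate the mixture nonselectively too, and identify doubly sensitive colonies by PCR. Failing that, approximate each true count by dividing the resistant count by that strain's retention on plants.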